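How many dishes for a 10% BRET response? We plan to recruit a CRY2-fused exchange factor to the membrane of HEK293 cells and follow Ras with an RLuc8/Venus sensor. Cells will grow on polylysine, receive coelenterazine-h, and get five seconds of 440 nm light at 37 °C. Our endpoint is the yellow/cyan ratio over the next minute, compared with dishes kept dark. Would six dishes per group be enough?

Before counting dishes, notice that your stimulus also falls on the reaction that makes your signal. Whenever a treatment can alter the reporting machinery, the reading can move without the biology moving, and replication only makes that shift more convincing. Peroxide does this to a luciferase sensor of DNA damage: high doses dim it although the damage signal is present, possibly by oxidative interference.

Your exposed component is coelenterazine-h, which absorbs near 435 nm and, once excited, may temporarily alter the enzyme. That explanation is unproven, but in HeLa cells five seconds at 440 nm suppresses RLuc8's cyan emission and raises the ratio for up to two minutes. I would suspect the same in HEK293. Losing 10% of cyan alone gives an apparent 11% response, which is your entire expected effect.

Move off CRY2's absorption peak to one 100 ms pulse at 490 nm, filtered to exclude 440 nm. Start around 55 µW/cm² and confirm membrane recruitment with a red tag. Then give that pulse, with substrate, to cells carrying the sensor without CRY2. Their ratio should stay flat, which your dark dishes cannot test. Once it does, calculate the number of dishes from the variation in a 490 nm pilot.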